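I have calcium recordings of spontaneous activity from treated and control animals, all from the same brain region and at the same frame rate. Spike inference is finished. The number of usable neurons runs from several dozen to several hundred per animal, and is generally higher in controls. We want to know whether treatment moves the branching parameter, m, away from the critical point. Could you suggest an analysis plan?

I would build the plan around equal neuron counts. Imaging tracks an unchanging subset of cells and merges their spikes within frames. Under those conditions multistep regression can lose its tolerance of subsampling and read low, especially under about 100 cells. Keeping every neuron could therefore manufacture a treatment effect.

First, calculate the slopes r_k of summed activity k frames ahead against present activity, and fit r_k = b·m^k over common lags covering several decay times. Set aside nonstationary recordings.

Next, repeat that fit on many random subsets of increasing size from each animal. While still blind to treatment, find a single count at which m has stopped rising. Expect to need 125 or more, although that guidance rests on one model and matching is an untested precaution.

Give each animal its mean m over draws at that count, regarded as a likely lower bound. Exclude animals that fall short and report them by group, since a tiny common count leaves a bias that depends on the true m. Then see whether the difference holds at higher and lower counts.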